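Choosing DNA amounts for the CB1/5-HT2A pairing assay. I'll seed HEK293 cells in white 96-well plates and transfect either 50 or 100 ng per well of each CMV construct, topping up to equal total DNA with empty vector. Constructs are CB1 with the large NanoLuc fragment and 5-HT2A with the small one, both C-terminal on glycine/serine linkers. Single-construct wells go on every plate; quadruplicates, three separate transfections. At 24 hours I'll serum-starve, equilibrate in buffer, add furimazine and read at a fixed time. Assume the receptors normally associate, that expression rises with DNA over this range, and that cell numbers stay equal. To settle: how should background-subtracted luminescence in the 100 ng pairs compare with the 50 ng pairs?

Let's start with what makes the light: a large fragment meeting a small one. Doubling both plasmids gives us more of each receptor, so we get more pairs. Empty vector holds the DNA and transfection reagent load constant, white walls treat both doses alike, and single-construct wells capture the large fragment's faint glow.

Could the tags impair folding or G-protein coupling? They could, but both doses carry identical fusions, and complementation needs no signalling. To erase the dose effect, the tags would have to abolish nearly all pairing, or misfolding would have to swallow all the extra protein. That is unlikely with flexible linkers on the tails, a position these receptors generally tolerate.

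Next we have the medium. Serum can carry serotonin, which can internalise 5-HT2A, but both doses see the same serum before starvation and buffer exchange. Furimazine also reaches internal receptors, so this should barely shift the ratio.

Then there is furimazine itself, which brighter wells consume faster. Reversing the order would take severe depletion before we read. With excess substrate and a read at roughly ten minutes, we should see mild compression at most.

So we expect higher background-subtracted luminescence in the 100 ng pairs. If expression doubles, a rough estimate is twofold when most receptors are already paired, approaching fourfold when pairing is sparse, and less if expression rises less than proportionally. Random encounters also increase with density, so the rise alone won't establish specificity, and 50 ng is a sensible working dose if it comfortably clears background.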